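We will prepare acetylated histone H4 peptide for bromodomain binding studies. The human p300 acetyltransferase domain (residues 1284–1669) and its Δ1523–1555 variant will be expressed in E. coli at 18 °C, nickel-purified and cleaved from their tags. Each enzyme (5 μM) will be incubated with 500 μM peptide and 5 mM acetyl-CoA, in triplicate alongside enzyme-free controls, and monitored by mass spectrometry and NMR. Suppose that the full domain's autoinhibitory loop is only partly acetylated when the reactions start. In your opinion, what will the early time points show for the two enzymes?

The Δ1523–1555 deletion removes most of the lysine-rich autoinhibitory loop. When poorly acetylated, this positively charged segment competes with histone substrate for the enzyme's acidic binding surface, and autoacetylation relieves that inhibition. Cutting 33 residues from inside a domain does raise the question of whether the comparison would measure damage to the fold. For that to happen, the segment would need to support the core, or be needed to span two distant anchor points. Here it is a flexible surface loop, dispensable for catalysis, and some of the linker remains. Misfolding would also lower activity, so it could not readily explain a faster variant. The deletion is a sound way to remove the inhibition.

I expect the variant to be ahead at the earliest time points, with faster loss of unmodified peptide and earlier appearance of mono- and then multiply acetylated species, spaced by 42 Da. NMR should show correspondingly earlier growth of acetyl-lysine signals. The full domain should start more slowly and accelerate as its molecules acetylate one another's loops. With 5 μM enzyme and abundant acetyl-CoA, that activation should be quick, so the lag may be modest and is best seen in mass spectrometry samples quenched within the first few minutes. Enzyme-free controls should show little acetylation over this period.

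The gap should then narrow, with both enzymes yielding multiply acetylated H4 peptide for the binding studies.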